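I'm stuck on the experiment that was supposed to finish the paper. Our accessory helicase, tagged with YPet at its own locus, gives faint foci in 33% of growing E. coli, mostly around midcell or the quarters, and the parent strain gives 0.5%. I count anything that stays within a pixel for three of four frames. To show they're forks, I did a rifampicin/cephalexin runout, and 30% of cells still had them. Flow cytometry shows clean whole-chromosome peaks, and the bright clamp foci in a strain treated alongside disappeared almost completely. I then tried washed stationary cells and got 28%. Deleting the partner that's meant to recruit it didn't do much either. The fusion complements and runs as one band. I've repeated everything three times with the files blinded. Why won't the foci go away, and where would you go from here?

Most of those foci probably aren't forks. Your runout worked, and their persistence without replication or the recruiter points to YPet itself. Weakly expressed free fluorophore can give apparently immobile foci, which your blank parent cannot control for. This varies between setups, so check yours. Nonspecific DNA binding by the helicase is the next possibility.

Delete the helicase sequence from the fusion, leaving YPet under the same expression signals. Compare brightness, score identically, and check your existing movies for single-step bleaching. If free YPet gives around 30%, the tag or scoring is responsible, so try mNeonGreen or HaloTag, with matching controls. If it's clean, test a DNA-binding mutant.

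Then image the helicase with a red clamp marker, scoring brightness, dwell time and colocalisation against randomised positions within the nucleoid, since midcell and quarter windows cover much of it. A real fork population should exceed free YPet and disappear after runout. If none emerges, report binding as undetected at a limit calibrated with known-copy subunits (DnaX, HolA). Brief or rare binding remains possible, so try ChIP in synchronised cells before claiming fork localisation.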